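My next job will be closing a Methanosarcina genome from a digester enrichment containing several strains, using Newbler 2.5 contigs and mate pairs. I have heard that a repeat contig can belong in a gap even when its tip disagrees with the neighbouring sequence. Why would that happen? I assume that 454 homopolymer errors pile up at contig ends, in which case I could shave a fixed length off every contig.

My assumption doesn't fit what is known from mixed Dehalobacter strains assembled with this version. There, the repeat's body often fits several loci and the tip fits one of them, so the tip is real sequence with a home of its own. The likely explanation, though unproven, is that Newbler merges reads from the copies and continues into one copy's flank.

I'll expect the same here. Shaving a fixed length would remove good sequence and could leave part of a misplaced tip, while demanding perfect ends would cost me true bridges.

Instead I'll BLASTN 1,000 bases from each gap margin against all contigs, inspect local overlaps above 95% identity with E under 1e-10, and work inward, reusing repeats. Every conflicting tip gets searched alone. If it matches the flank of a different copy and my anchored reads don't support it, the unique flank wins. Anything else stays as two paths until long-insert pairs or PCR choose.

Then I'll merge each overlap once and keep the fills that match the estimated gap size and have pairs across both joins.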